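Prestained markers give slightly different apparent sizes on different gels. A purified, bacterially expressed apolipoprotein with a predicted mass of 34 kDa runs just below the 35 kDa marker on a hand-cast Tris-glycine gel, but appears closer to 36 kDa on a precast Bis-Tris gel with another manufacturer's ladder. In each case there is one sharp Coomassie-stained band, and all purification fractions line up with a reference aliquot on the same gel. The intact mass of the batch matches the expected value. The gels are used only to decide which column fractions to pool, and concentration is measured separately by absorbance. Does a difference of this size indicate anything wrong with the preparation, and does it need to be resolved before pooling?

No, nothing is wrong, and you can go ahead and pool. A difference of 1 to 2 kDa is normal between gel systems and ladders. Prestained markers give only approximate sizes, because the attached dyes alter their migration in a way that depends on the buffer system.

The correct intact mass, a single sharp band and comigration with your reference are much stronger evidence than apparent size. Choose fractions by purity, keep running the reference aliquot on each gel, and note the gel type and ladder in your records.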